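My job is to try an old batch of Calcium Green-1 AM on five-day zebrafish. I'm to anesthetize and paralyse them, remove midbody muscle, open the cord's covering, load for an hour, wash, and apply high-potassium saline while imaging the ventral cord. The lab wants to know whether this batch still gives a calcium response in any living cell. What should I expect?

Opening a direct path for a label can change who receives it. On intact muscle, this dye loads mainly motor neurons, probably via their axons, and skinning is all the surgery needed. With the cord open, I may cut some of those axons and pick up interneurons. That would matter if I meant to call each bright cell a motor neuron.

But I'm only asking whether the dye works. An interneuron also has to cleave the ester, and also admits calcium when depolarized, so its response would answer the question equally well.

If the batch is good, I expect assorted somata to load and then brighten in potassium. I'll follow the dissection as written and accept a clear response from any of them.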